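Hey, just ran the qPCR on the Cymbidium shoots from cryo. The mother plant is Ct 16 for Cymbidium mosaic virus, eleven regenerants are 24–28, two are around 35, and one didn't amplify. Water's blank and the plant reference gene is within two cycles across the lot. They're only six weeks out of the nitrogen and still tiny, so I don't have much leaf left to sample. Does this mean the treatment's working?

It's encouraging, but too early to say you've eliminated the virus. You have three candidates and eleven shoots that are probably still infected.

Those eleven are 8–12 cycles later than the mother, or roughly a few hundred to a few thousand times less viral RNA, which your reference gene spread can't explain. However, 24–28 is a solid positive, and levels often rebound as shoots grow. The two at 35 could reflect low infection, residual RNA in dead tissue or carryover during sampling, which a water blank won't catch. The negative is your best prospect, though it could be below detection.

I wouldn't cut any more leaf yet. Instead:

1. Put the three candidates in separate vessels and handle them first, with fresh blades, because this virus spreads very easily in sap.
2. Rerun their leftover RNA in triplicate, with an extraction blank if you have one, well away from the mother's sample. Check melt curves if you're using SYBR. Repeatable signal means viral template is in the extract, while sporadic signal remains unresolved.
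3. Grow them for another two to three months, then test new leaf. About 10–20 mg is enough, and subculture trimmings will do. Include an extraction blank, healthy orchid tissue and a couple of the eleven to show how quickly the virus rebounds. A falling Ct with a steady reference gene points to surviving infection.
4. Retest negatives after acclimatisation and again around a year after treatment before calling them clean. Include Odontoglossum ringspot virus unless the mother is negative for it.

One confirmed clean plant is enough to rebuild the clone, so you can multiply the candidates while waiting, provided each stays a separate, labelled line.

Keep the healthiest of the eleven too. If all three candidates turn positive, use these as donors for another round, with smaller tips and four to six weeks on about 20 mg/L ribavirin beforehand, checking tolerance on a few first.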